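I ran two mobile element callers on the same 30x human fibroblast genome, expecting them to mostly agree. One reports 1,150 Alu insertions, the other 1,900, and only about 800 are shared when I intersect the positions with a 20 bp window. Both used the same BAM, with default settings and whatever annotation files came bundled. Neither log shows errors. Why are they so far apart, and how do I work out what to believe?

Most likely they differ in filtering and in how they report positions. Modest overlap is common, and 1,150 is plausible for non-reference Alus at 30x, while 1,900 is on the high side, though ancestry matters.

First compare like with like. Keep only PASS, non-reference Alu insertions, merge duplicates, and confirm that both annotation bundles match your BAM's genome build. Some callers also report reference elements, and bundles differ in which repeats they mask, so apply the same exclusions to both. Set aside calls supported only by read pairs within about one fragment length of a reference Alu, where ordinary pairs can mimic insertions, and the few calls within about 200 bp of 7SL RNA annotations, whose sequence resembles Alu.

Next, repeat the intersection at 50, 100 and 500 bp. Callers can choose opposite ends of the target site duplication, and positions estimated from discordant pairs alone are much rougher. A jump in overlap means the disagreement was about coordinates. Whatever remains probably reflects sensitivity thresholds and false positives.

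For the shared set and each private set, check the fraction found in 1000 Genomes or gnomAD-SV, then view about 30 calls in IGV. Good ones have clipped reads at both junctions, a poly(A) tail and a duplication of roughly 7 to 20 bp.

I'd accept shared calls, plus private ones with that junction evidence. If the remainder matters, test about 20 from each private set by PCR, or benchmark both callers on 30x HG002 reads against its long-read assembly.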